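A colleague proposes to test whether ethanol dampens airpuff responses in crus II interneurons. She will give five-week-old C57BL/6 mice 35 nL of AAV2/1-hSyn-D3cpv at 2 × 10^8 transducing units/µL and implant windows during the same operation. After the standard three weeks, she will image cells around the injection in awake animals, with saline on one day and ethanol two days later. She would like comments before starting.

The sessions come too late. Her cells will be ready on days 3–4 and usable until approximately day 6, with blebbing and death afterward. Exactly when function deteriorates is unclear, so decline could masquerade as an ethanol effect.

She can roughly double her time with 15% D-mannitol in PBS, injected intraperitoneally at 30 mL/kg 15 minutes before virus, and implantation 24 hours later. I recommend counterbalanced sessions on days 4 and 6. Those dates need confirming, so she should first take pilot stacks every 2–3 days and finish 2–3 days before blebs emerge.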